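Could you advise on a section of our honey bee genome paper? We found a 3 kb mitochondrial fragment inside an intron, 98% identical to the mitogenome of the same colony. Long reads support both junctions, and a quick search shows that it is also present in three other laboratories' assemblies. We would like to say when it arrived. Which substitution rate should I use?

Before choosing a rate, go back to those three assemblies and measure how similar each copy is to your mitogenome. Presence and good junctions leave the interior untested. Plentiful mitochondrial reads may replace an insertion's own bases in the consensus, although this explanation has not been demonstrated. Extract the sequence between the matching flanks and align all four copies identically. If all give about 98%, proceed. If the others give about 90%, your date would be some five times too recent. In that case, make a fresh consensus using only long reads anchored in the flanks, and date that.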